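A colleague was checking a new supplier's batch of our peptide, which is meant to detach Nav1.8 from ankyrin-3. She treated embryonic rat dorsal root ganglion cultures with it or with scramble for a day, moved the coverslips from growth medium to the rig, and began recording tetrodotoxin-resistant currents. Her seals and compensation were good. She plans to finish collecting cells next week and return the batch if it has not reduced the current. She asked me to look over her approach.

The recording technique is sound, but this design could send back a perfectly good batch. The peptide's effect emerges when neurons are sensitized or injured, and hers are at rest. Collecting more of the same cells is unlikely to help.

She should keep the 24-hour pretreatment and add one step: 30 minutes in 250 µM 8-Br-cAMP at 37°C, directly before each coverslip reaches the rig. Recording periods should be brief and matched, because the response may wear off. Most cells belong in the stimulated peptide and stimulated scramble groups, with a few from each treatment left unstimulated.

Her first check is whether stimulation increases conductance in scramble cells. Total sodium conductance, recorded without tetrodotoxin, may roughly double and makes the easiest pilot. This matters because the approach rests on little published work.

She can then accept the batch if the culture-adjusted confidence interval shows lower tetrodotoxin-resistant conductance than in stimulated scramble. Returning it is justified only if sensitization worked and the interval rules out a minimum effect chosen beforehand. Anything else calls for a repeat.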